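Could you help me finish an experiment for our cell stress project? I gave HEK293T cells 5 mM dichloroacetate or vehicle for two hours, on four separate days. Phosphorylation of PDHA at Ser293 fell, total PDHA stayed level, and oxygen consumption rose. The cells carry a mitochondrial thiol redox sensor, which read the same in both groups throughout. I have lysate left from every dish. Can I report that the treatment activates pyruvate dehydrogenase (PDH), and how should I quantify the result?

Your results support activation, and the ordinary analysis will do.

These readouts become unreliable when a treatment raises oxidants. After peroxide, PDH activity most likely falls even as PDHA loses phosphate, because reversible oxidation of three cysteines on the E2 subunit, DLAT, overrides that change. Glutamine use can push respiration up at the same time. Laboratories differ on this effect, so check it with a direct activity assay if your project moves on to oxidants.

Your mitochondrial sensor, however, did not move, and dichloroacetate inhibits the kinases that phosphorylate PDHA. With redox state unchanged, phosphorylation keeps its usual meaning. Proceed as follows.

1. Confirm that the lysates contain phosphatase inhibitors and that both antibody signals lie within the linear range. Rerun any saturated blots with less protein.

2. Subtract background, then divide the phospho-Ser293 signal by total PDHA for each sample.

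3. Divide each treated ratio by the vehicle ratio from the same day. Plot all four values, and calculate the mean and confidence interval on a log scale.

4. Normalize oxygen consumption to cell number or protein, and compare the groups within each day. Treat this as supporting evidence, since cells burn several fuels.

5. If you want to state how much activity increased, assay it in mitochondria isolated with phosphatase inhibitors and normalize to protein. A fold change on the blot gives the direction but does not translate directly into a fold change in activity.

You can then write: "Dichloroacetate reduced inhibitory PDHA phosphorylation and increased oxygen consumption, consistent with PDH activation." Include the sensor readings alongside the blot. Nothing here calls for thiol labeling, antioxidant rescue or DLAT mutants.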